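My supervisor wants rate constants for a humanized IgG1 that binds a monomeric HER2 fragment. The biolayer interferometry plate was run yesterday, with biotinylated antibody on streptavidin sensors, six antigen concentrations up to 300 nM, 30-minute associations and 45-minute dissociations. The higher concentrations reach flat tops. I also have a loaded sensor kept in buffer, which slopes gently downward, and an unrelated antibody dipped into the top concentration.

The first thing to settle is whether that buffer sensor fairly represents the others. It can fail to when an antibody sits on protein A or an Fc receptor, because some antibodies are released from those faster once antigen binds. The reference then loses less than the samples, and a flat top may be binding cancelled by shedding. With associations this long, that arrangement would need a prolonged top-concentration test or a comparison with covalent coupling.

This antibody is anchored through biotin to streptavidin. Its attachment does not depend on an Fc-binding protein, so that route of loss is absent. Ordinary referencing is appropriate, and I can work with yesterday's plate.

1. I will look over the raw traces for similar loading levels and settled baselines, since the reference should carry as much antibody as the samples.
2. I will check that the unrelated antibody shows negligible response, so that I can attribute the signal to specific binding.
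3. I will align the traces to the end of the baseline and subtract the loaded buffer sensor, which removes the shared drift.
4. I will fit all concentrations globally to a 1:1 model. Association follows R(t) = Req[1 − exp(−(kon·C + koff)t)], where C is antigen concentration and Req its equilibrium response. Dissociation follows R(t) = R0·exp(−koff·t), where R0 is the response on transfer to buffer.
5. I will inspect the residuals and confirm that the observed association rates rise linearly with concentration. I also need a measurable fall during dissociation, or I can give only an upper limit for koff.
6. I will calculate KD = koff/kon and check that it is consistent with the responses that reached equilibrium.

If those routine checks pass, I will send my supervisor the three constants with the fitted curves.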